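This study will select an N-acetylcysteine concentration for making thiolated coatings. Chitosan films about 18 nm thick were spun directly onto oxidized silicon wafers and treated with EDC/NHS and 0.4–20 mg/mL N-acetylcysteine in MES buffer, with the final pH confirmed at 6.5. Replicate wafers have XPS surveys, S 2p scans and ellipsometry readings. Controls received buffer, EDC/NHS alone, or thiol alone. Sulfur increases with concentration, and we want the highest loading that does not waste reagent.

Rising sulfur can mislead when an ultrathin adsorbed film sits on gold. There, excess thiol appears to bind the metal and displace the polymer, so conditions must first be screened for thinning and a growing gold signal. Our films sit on silicon oxide, which does not bind thiols in this way. That route to extra sulfur is absent, and we will select by sulfur loading as usual.

1. We will quantify all surveys with the same backgrounds and sensitivity factors, and report the mean sulfur atomic percentage and its spread at each concentration. Thickness will be reported as routine characterization.

2. We will fit S 2p for thiol or disulfide near 164 eV and for oxidized sulfur or residual MES at 168–169 eV. No metal thiolate component is needed.

3. We will calculate loading for each wafer as total sulfur multiplied by the share of peak area at 164 eV. Values indistinguishable from the buffer control will be reported as undetected.

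4. We will compare loading with the thiol-only control, which shows how much reagent remains through adsorption. Sulfur above that level supports grafting. Nitrogen will not serve as evidence, because EDC/NHS can raise it without any thiol.

5. We will plot loading against concentration and take the lowest concentration whose loading matches the plateau within replicate scatter. If loading is still climbing at 20 mg/mL, we will take that concentration and state that saturation was not reached.

6. We will soak the selected coating for a week in phosphate-buffered saline at 37 °C and repeat the measurements to confirm that it lasts in use.

The whole concentration range remains eligible, and an increase in loading over the controls will be read as more grafted N-acetylcysteine.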